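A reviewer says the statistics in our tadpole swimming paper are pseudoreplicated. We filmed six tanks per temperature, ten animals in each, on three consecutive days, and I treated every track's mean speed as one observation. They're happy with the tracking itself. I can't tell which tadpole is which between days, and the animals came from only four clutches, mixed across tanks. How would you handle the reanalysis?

The reviewer is right, and I'd reanalyse with the tank as the experimental unit, since that is what received the temperature. Average the tracks within each tank on each day, then average the three days to get one value per tank. Compare temperatures with a t test or ANOVA, with n = 6 per temperature, and report differences with 95% confidence intervals. The estimates will probably change little, though the intervals will usually widen. You don't need individual identities for this.

If changes across days matter, use the daily tank means in a mixed model. In R, with lmerTest, that is lmer(speed ~ temperature * day + (1 | tank)), with day as a factor, a unique label for every tank, and Kenward-Roger degrees of freedom. Check the residuals, and log the speeds if spread rises with the mean. You could also keep the individual tracks and add (1 | tank:day), which is useful if you have a covariate such as body length, but otherwise gains little. If animals produced several track fragments each, weight by duration when calculating the daily means so that brief fragments don't dominate.

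Clutch can't go in the model, because you can't assign tracks to clutches. Mixing them across tanks protects the temperature comparison, provided the mix was similar throughout. Describe how you allocated the animals, and acknowledge that the results come from four clutches and that variation among them couldn't be estimated.

Before rerunning anything, check how the tanks were heated. If several shared a bath or incubator, that is strictly the replicate. With only one per temperature, no analysis can separate bath from temperature, so state that as a limitation.

In your reply, accept the point, give the revised results even where significance is lost, and plot the tank means over the faded track values so the reviewer can see the true replication.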